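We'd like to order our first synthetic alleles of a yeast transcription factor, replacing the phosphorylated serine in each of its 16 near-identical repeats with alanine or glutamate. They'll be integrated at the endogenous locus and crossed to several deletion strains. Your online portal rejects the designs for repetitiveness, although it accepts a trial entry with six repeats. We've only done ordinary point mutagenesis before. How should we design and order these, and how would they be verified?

Recode the repeats with different synonymous codons, so that the protein stays repetitive but the DNA doesn't. This usually gets designs accepted and also reduces repeat loss by recombination.

Keep all 16 repeats, even though six would be easier to order. Shortening is an extra mutation that can look harmless alone, yet may make a double mutant synergistic and so suggest separate pathways where there is only one.

1. Design alanine, glutamate and serine versions on the same recoded backbone. The serine version controls for recoding. Preserve natural amino acid differences between repeats, avoid rare codons, and aim for no identical stretches beyond about 15 to 20 bases.
2. Add 300 to 500 bases of native homology on each side, with unique restriction sites for releasing the insert.
3. Order sequence-verified plasmids, requesting manual review if the portal still objects. Failing that, order three blocks of five or six repeats and join them by Golden Gate assembly. Propagate in a stable cloning strain at 30 °C.
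4. Integrate into a strain whose native repeats you've replaced with a counterselectable marker, so crossovers can't create partly mutant arrays. Use a diploid if the repeats might be essential.
5. Check both junctions and array length by PCR, then sequence across the whole region, using long reads if Sanger won't span it. Confirm all 16 substitutions and check protein levels by western.

Freeze two or three independent integrants per allele, and recheck array length after each cross. Before crossing, make sure the recoded serine strain behaves like wild type.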